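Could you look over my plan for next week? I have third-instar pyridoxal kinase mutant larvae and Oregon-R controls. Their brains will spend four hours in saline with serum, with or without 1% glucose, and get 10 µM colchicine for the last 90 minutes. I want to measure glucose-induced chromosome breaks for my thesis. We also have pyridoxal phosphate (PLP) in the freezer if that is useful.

Make one change: include 1.7 mM tyrosine in every dish for the whole incubation. Glucose makes this mutant partly resistant to colchicine, leaving spindles in around 40% of mitotic cells while your controls arrest properly. Expect tyrosine to bring that down to about a fifth.

1. Dissolve tyrosine in warm 0.7% NaCl for a final 0.31 mg/mL. Let it cool before adding 10% fetal bovine serum.
2. Set up both genotypes, with and without glucose, in 2 mL at 25°C.
3. After 2.5 hours, add your colchicine to the same dishes. Give the hypotonic treatment 90 minutes later, then fix.
4. Aim for 800 metaphases across eight or more brains per group, and calculate aberrations per 100 metaphases for each brain.
5. Immunostain spare brains for tubulin to see what fraction of mitotic cells still have spindles.

Add a dish of mutants with glucose but no tyrosine, since its apparent lack of effect on breaks rests on little evidence.

Save the PLP for a separate rescue control. At 1 mM it improves arrest too, but it also prevents much of the damage your thesis is about.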